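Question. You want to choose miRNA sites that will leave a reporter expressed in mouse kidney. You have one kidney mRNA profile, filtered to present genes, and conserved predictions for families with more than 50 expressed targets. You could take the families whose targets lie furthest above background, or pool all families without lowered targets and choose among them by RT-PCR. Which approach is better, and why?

Model answer. Tiny target sets giving erratic scores would be the usual concern, but the requirement for more than 50 targets takes care of that.

More important is that the first approach uses an effect to rank its cause in a range where the effect may already have vanished. When an inhibitor falls below the level at which it measurably acts, a little and almost none look alike. Any remaining differences between the things it acts on may come from their own characteristics.

Here the inhibitor is a miRNA, and each family is scored on a different set of genes. Many families with unshifted targets are probably already too scarce to repress. Raised sets also tend to have long, GC-poor 3′UTRs, so their position may reflect gene properties, although that link isn't proven to be causal. Choosing the highest scores would give false confidence that those miRNAs are the rarest, and would discard equally good candidates.

The second approach is better. Within one profile, lowered targets suggest an abundant miRNA, but raised targets do not mark a miRNA as detectably scarcer than unshifted targets do. Use one-sided tests to exclude families with lowered targets, and put all the others in one pool labelled "no detected repression". Because some abundant miRNAs leave no signature, measure candidates from that pool by RT-PCR in kidney, covering the individual family members. Then choose the sites whose miRNAs have the lowest measured levels.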